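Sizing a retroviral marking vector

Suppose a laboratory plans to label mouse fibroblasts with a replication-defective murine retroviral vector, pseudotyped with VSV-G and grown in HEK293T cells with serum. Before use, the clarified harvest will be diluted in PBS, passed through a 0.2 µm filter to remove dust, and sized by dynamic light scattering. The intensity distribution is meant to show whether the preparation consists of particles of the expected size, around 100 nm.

Size the harvest unfiltered, because the filter may remove vector along with dust. Serum-grown VSV-G lentiviral vector clusters when serum protein is scarce relative to virus, giving a peak near 400-500 nm. After dilution in PBS, a 0.2 µm filter removes that peak and about half the capsid protein. This is known for lentiviral vector, and a retroviral vector with the same envelope and producer cells warrants the same handling.

Dilute two aliquots tenfold in prefiltered, calcium-free PBS, bringing one to 10% v/v fetal bovine serum, which disperses lentiviral clusters. Keep the pH below 7.4. Promptly measure both aliquots and their matching blanks before and after 0.2 µm filtration, with attenuation and measurement position fixed. Serum itself scatters light, so follow the signal above the blank.

If the serum-free dilution has no large peak, proceed as usual. If a peak resists serum, dilute further at 10% serum, then try anti-VSV-G pull-down with a beads-only control. If serum removes the peak and the signal survives filtration, report clustered vector and keep the unfiltered distribution as its description.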